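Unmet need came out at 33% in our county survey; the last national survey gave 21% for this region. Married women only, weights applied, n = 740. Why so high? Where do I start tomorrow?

My best bet is a difference in how unmet need was calculated. Sampling error alone is unlikely, since your margin is about five points with a design effect of two, though check the regional interval too.

Tomorrow, run your code on the national microdata for that region. If you get well above 21%, the code is responsible. Assuming the comparison is a DHS, use its revised 2012 definition. The usual mistakes are counting infecund or menopausal women as in need, classifying pregnant and postpartum amenorrhoeic women by future wishes instead of whether that pregnancy was wanted, and including women who want a child within two years. Traditional method users also count as having their need met.

If you reproduce 21%, compare the questionnaires. Missing infecundity questions inflate unmet need, and weak probing misses users. Even implants and injectables can go unmentioned unless named, though this may not hold everywhere, so if your survey probed less, check by asking a sample of nonusers about each method. Where you lack items, recalculate both surveys using only the shared ones. Then compare their categories side by side: fewer infecund women suggests classification, while fewer users suggests underreporting or a real gap. Split yours by interviewer and cluster to see whether a few drive it.

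If all that holds, your county may really differ from its region, especially if it is poorer, more rural or has had stockouts. Check clinic supply records and the region's rural estimate, then report 33% with its confidence interval.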